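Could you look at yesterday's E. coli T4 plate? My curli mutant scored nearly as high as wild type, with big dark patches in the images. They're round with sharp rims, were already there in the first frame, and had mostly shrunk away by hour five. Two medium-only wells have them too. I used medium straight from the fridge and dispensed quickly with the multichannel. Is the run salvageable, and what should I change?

Those patches are almost certainly air bubbles, and the run is probably salvageable. I can't see the plate, but round, sharp-rimmed objects that are there from the first frame, shrink and appear in medium-only wells fit very well. Cold medium releases dissolved gas as it warms, and fast pipetting adds more air. The software has probably counted them as biofilm, so don't trust the mutant's current score.

Reanalyse from the point when the blanks return to baseline, probably around six hours, using the same cutoff for every well. Mask remaining bubbles or exclude those wells by one rule, ideally blind to strain. Recalculate any maximum or area under the curve, and make sure the first frame isn't being used as the background, because vanished bubbles would distort every later image. A threshold chosen from early frames needs resetting too. Early T4 lysis may fall in the discarded window, so take those kinetics only from bubble-free wells.

As a quick check, compare mutant and wild type in late frames from clean wells without phage. If the mutant drops, bubbles explain the score. If it stays high, you may be measuring settled cells or curli-independent attachment, so rinse gently and reimage or stain with crystal violet. Also check your temperature, since many K-12 strains make curli well at 26 to 30 °C in low-salt medium but poorly at 37 °C. If fewer than two or three clean wells remain per condition, treat this as a pilot.

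Next time, bring the medium to the run temperature for an hour or two with the cap loosened, and prewarm the plate. Dispense slowly against the wall by reverse pipetting, so you never blow air into the well. Spin at about 200 g for a minute if bubbles remain, preferably before adding cells, and pop stubborn ones with a sterile needle. Look over the first frame before walking away, while there is still time to fix it.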